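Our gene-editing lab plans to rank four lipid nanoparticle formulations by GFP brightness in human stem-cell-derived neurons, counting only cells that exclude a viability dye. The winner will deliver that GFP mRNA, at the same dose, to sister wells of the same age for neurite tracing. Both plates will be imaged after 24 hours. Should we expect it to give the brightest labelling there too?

Autofluorescence from dead cells is the usual worry, but your dye removes those cells from the ranking.

Picking a carrier by a reporter does resemble a shortcut that can fail, because carriers may change order when their cargo changes. A formulation that excels with GFP in neurons can lose badly to a dimmer one when both carry Cas9 mRNA and a guide, perhaps because those RNAs are packaged or released differently.

Such a reversal needs a switch of cargo, and you have none. The transcript, dose, cells and timing all carry over, and fluorescence is itself what you want. Expect a clear winner to stay ahead, within ordinary variation between wells.

Go ahead with the brightest formulation that leaves the neurons healthy. Keeping dimmer candidates for a sequencing comparison matters when the particles are meant to edit, whereas your screen already tests the real cargo.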